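# Finding where lipids gel in protein-loaded nanodiscs

## Can I choose high-pressure NMR conditions from a pure-lipid phase diagram?

That works for empty 10 nm DMPC nanodiscs, but can mislead for loaded ones. In these discs at 25–35 °C, the small β-barrel OmpX raises the gelation pressure by about 600 bar, much like warming by 10 °C. Between the two midpoints, empty discs are mostly gel while loaded discs remain mostly fluid.

The protein itself delays gelation, and in simulations it does so without a disc scaffold. Its rough surface or hydrophobic thickness may be responsible, but neither explanation has been shown.

## Which temperature and pressure should I start with?

Estimate the loaded DMPC midpoint roughly with this formula, with T in °C:

P ≈ 60 × (T − 25) + 600 bar

A workable approach is to choose a temperature that puts the midpoint well inside your pressure range. With a 1000 bar limit, start at 25 °C, where loaded discs still begin fluid. Warming to 35 °C pushes the midpoint out of reach.

Use the formula only from 25 to 35 °C, and do not count on a detectable transition at 15 or 40 °C. The offset is not established for other proteins, gelling lipids or disc sizes.

## How do I recognize and interpret gelation?

Gelation gives a sigmoidal drop in acyl-chain proton intensity, whose inflection marks the midpoint and moves to higher pressure on warming. A smooth decline alone does not establish gelation. DMPC's unsaturated analog, Δ9-cis-PC, shows no transition at 15–35 °C up to 2500 bar, with or without OmpX.

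Across the transition, OmpX's lipid-facing methyls lose intensity. Beyond the midpoint, interior methyls gradually gain a second peak, which predominates above about 2000 bar at 25 °C. Look for that peak before attributing signal loss to relaxation.

Do not assume that every lipid has gelled above the transition. In simulations, chains in the two shells nearest the protein stay largely disordered, although the second shell becomes partly gel-like in thickness. The NMR curve does not distinguish these shells.

## How do I check my own sample?

Record one-dimensional proton spectra of loaded and empty discs every 100 bar, waiting 15 minutes per step, starting with both fluid (above 25 °C for DMPC). Without an inflection, repeat cooler if signals stay strong, or warmer if they start weak. If the midpoints match, use the empty-disc value at that temperature. Otherwise, assign phases from the loaded-disc curve.

If you cannot run this check, plan around the formula for similar DMPC discs and report phases as estimates. For other systems, leave the phase unassigned.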